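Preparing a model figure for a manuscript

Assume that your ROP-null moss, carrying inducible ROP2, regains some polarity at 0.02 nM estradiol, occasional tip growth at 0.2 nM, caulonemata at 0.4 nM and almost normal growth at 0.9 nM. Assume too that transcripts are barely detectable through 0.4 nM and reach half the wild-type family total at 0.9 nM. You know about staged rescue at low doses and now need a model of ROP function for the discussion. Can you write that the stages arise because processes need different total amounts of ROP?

Yes. ROP2 restores development stepwise below 1 nM because the processes differ in how much total ROP they require. Build the figure as follows.

1. Order the processes by the dose at which each appears. Phenotypes distinguish your lowest treatments even though transcripts hardly register.
2. Leave numerical expression requirements off those stages. Twice the inducer need not mean twice the ROP, and the increments up to 0.4 nM are in all likelihood smaller than RT-qPCR can distinguish.
3. Anchor the upper stage by dividing transgene transcripts by summed wild-type ROP transcripts. Compare it with double knockouts, since half the family total mimics them, excess caulonemata included.
4. Compare phenotype and transcripts at 0.9 nM and 1 µM before drawing a plateau. Some lines need the higher dose for maximal induction, so titrate upward from 1 nM if it adds anything.
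5. Name the construct and locus in the legend, because the threshold doses are specific to them.

Draw polarity, tip growth, caulonema formation and near-normal growth in ascending order, and state their differing ROP requirements as the cause.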